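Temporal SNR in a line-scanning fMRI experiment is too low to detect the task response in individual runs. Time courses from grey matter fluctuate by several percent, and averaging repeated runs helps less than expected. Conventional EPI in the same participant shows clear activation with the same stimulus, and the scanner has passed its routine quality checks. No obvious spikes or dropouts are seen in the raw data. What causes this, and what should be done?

The likeliest cause is physiological fluctuation in poorly suppressed tissue outside the line, all of which projects into the profile. Thermal noise averages down with the square root of the number of runs, so a smaller gain suggests structured noise or misaligned runs. Check these in order:

1. Test for leakage by imaging with phase encoding and saturation both on, then comparing summed signal inside and outside the strip. If the outside contributes substantially, adjust saturation power and coverage, reshim, and favour nearby coil elements. Standard slabs have soft edges that also saturate the line itself, so if its centre is much dimmer than with saturation off, use sharper bands or widen the gap and remeasure the line's width.
2. Look for respiratory and cardiac peaks near 0.3 and 1 Hz in the spectrum. Regress them out using physiological recordings, and jitter the stimuli so that they don't lock to breathing.
3. Display the profile against time to reveal motion. Shifts along the line can be realigned, but sideways movement samples different cortex and needs firmer padding and replanning between runs.
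4. Compare the fluctuations with a noise-only scan. Thermal noise alone can reach several percent in such small voxels, and calls for sensitivity-weighted coil combination, a flip near the Ernst angle, and binning to about 0.5 mm and 0.5 s.

For the next attempt, centre the line on the EPI activation and use a strong block design. If that fails, reduced field of view EPI at about 0.8 mm trades resolution for robustness.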